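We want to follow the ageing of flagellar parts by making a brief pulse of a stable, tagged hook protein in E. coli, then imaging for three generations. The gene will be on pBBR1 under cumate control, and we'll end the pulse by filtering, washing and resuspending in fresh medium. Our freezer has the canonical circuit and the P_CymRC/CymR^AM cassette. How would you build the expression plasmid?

Lingering inducer is what people generally fear in a chase, but your wash and medium change address it.

What needs thought is that you're dating molecules by when a switch was open, and one candidate switch has been made more sensitive. That kind of gain can cost tightness, allowing synthesis outside the intended window.

With CymR^AM, more tagged protein would be made before and after your pulse. Newly built hooks could then be scored as old ones, or as evidence of subunit exchange.

Its S110G and A171V substitutions raise uninduced expression on pBBR1 in E. coli, besides narrowing the titration range. Start with that cassette, keep P_CymRC and the codon-optimized repressor gene, and mutate the two positions back to Ser110 and Ala171. This leaks less than either freezer stock. Titrate up to about 200 µM cumate to choose the pulse, and blot and image a never-induced culture to measure the background that remains.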